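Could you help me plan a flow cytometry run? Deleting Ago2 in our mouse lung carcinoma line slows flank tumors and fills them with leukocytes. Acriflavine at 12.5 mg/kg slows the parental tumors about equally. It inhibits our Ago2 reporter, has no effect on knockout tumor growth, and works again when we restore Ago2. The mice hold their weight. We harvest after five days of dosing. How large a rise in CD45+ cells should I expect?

Plan for a fall, to about half the vehicle count, even though deletion can triple infiltration. Your knockout changes only cancer cells. Acriflavine also reaches leukocytes and their precursors, and it inhibits topoisomerases, which dividing cells need. It can pass all your controls while slowing tumors without T or B cells.

On day five, weigh each tumor and count CD45+ cells and subsets per milligram, before size differences confuse the comparison. Repeat later. If counts drop, examine blood, spleen and treated knockout tumors, where losses would indicate action beyond cancer-cell Ago2.

Then compare drug with vehicle, and knockout with parental cells, in normal and Rag2-deficient mice. Calculate R = mean intervention volume / mean control volume, and test the intervention-by-host interaction on log volumes. A benefit requiring adaptive immunity gives R near 1 in deficient mice. Treat acriflavine as a substitute only if both immune dependence and infiltration direction match deletion.

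My forecast rests on narrow evidence, labs disagree, and leukocyte toxicity is unproven, so let your counts decide.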